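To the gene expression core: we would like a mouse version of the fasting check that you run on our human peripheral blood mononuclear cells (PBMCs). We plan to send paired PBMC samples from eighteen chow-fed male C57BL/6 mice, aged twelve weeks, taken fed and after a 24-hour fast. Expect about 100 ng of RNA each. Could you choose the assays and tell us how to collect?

Thanks for the details. Converting a test between species involves finding the matching genes and showing that they still indicate the same thing. A database supplies only the first, so a faithfully converted panel can amplify beautifully and still give a false negative.

Our human check relies on induction of PPARα targets. In PBMCs from mice fasted for a day, Cpt1a and Slc25a20 can fail to rise, and Plin2 can move downward. The reason remains unknown, but a direct conversion could have us labelling your responsive samples unresponsive.

We propose Srebf1, Insig1 and Scd1, and will look for a decrease in each as the SREBP-1 pathway is repressed. Other laboratories have had mixed results, so please send a few pilot pairs for us to check direction and detectability. Collect fed blood two hours after lights-on, as mice that have already gone hours without eating could mask the drop. Take the fasted sample at the same hour about a week later, and include weights, glucose and β-hydroxybutyrate. We will report a confirmed response if those support the fast and all three transcripts fall across the group.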